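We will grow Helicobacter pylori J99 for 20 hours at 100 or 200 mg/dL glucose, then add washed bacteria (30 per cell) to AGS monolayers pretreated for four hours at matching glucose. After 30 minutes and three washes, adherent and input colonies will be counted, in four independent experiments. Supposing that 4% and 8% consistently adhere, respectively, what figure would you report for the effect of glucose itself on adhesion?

The comparison rests on the fraction of viable input bacteria that remain attached, which is a suitable measure here. If one glucose level gives a denser culture or slightly different viability, counting input colonies accounts for that in the denominator. Thirty minutes is also well short of a doubling time for H. pylori, so growth during the assay cannot plausibly produce a twofold gap. Both arms receive the same nominal inoculum and the same washes.

Since the question concerns glucose itself, it is reasonable to ask whether the extra sugar could be acting simply as an osmolyte. The two concentrations are about 5.6 and 11.1 mM, so the difference adds roughly 5.6 mOsm/L to media of around 300 mOsm/L. That is a change of about 2%, comparable to ordinary variation between batches of medium, and is very unlikely to double attachment. There is no reason to discount the result for it.

Both the bacteria and the AGS cells experience the higher concentration, so the figure describes their combined response, as it would when both share a glucose-rich environment. At 30 bacteria per cell, the percentages correspond to about 1.2 and 2.4 adherent bacteria per cell. For the uncertainty, calculate the ratio within each of the four independent experiments, and give the geometric mean with a 95% confidence interval from the log ratios.

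I would report that raising glucose from 100 to 200 mg/dL increased adhesion twofold under these conditions, from 4% to 8% of input, an absolute rise of four percentage points.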